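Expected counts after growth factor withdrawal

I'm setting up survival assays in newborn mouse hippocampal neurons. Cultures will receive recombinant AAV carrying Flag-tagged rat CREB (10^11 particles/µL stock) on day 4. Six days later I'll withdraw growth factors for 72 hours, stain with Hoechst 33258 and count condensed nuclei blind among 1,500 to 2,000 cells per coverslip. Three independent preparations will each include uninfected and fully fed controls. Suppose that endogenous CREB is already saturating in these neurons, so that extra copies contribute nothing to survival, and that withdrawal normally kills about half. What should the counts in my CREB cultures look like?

Recombinant AAV carries no viral genes, persists mostly as episomes and generally disturbs neurons little. For infection or protein load alone to lower your counts, it would have to induce a survival response strong enough to withstand three days of deprivation, starting six days after exposure. That is unlikely, and excessive doses tend to push toward toxicity.

With endogenous CREB already saturating, your CREB cultures should therefore look like the uninfected withdrawn cultures. Expect about 50% condensed nuclei, or roughly 750 to 1,000 per coverslip, with no consistent difference across the three preparations. Fully fed controls should stay at their low baseline level of death.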